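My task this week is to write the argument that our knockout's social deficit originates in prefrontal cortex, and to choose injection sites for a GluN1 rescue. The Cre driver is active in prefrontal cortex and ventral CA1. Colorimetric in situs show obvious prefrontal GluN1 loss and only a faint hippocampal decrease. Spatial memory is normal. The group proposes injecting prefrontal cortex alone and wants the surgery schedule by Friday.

Choosing one site assumes that CA1 is spared, and I don't know that. With Cre present, a faint decrease could conceal receptor loss in about half its neurons. The color reaction is nonlinear, and intact cells might be enough for spatial memory. That half is only a loosely established possibility, but anything near it would make CA1 a rival explanation.

So cell counts come before surgery. I need ventral CA1 and separate prefrontal layers from several mutants and floxed controls at the social testing age. I'll record spontaneous currents near −77 mV with no magnesium, 15 µM glycine and GABA receptor blockers. Cells whose clear, fast events all vanish in 20 µM NBQX count as negative. Those keeping slow events sensitive to 50 µM D-AP5 count as positive, as essentially all controls must.

I'll report negative fractions with exact binomial intervals and animal counts. Using 3.84p(1−p)/d², an expected fraction of 0.5 and margin of 0.2 require about 24 independent cells per site, and more with clustering. If CA1 loss is substantial, I'll add a hippocampal rescue group.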